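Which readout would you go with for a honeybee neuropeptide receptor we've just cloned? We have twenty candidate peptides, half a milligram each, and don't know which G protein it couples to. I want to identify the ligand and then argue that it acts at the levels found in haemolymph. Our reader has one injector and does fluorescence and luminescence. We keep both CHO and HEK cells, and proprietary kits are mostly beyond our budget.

I'd use aequorin calcium luminescence in CHO cells, cotransfecting the receptor, mitochondrially targeted apoaequorin and Gα16. The promiscuous G protein steers many receptors towards calcium, so you needn't know the coupling. It's well established for insect receptors, suits one injector, and coelenterazine is the only special reagent.

Start with equal amounts of the plasmids. After 24 to 48 hours, load suspended cells with 5 µM coelenterazine h in medium containing 0.1% BSA for three to four hours, in the dark at room temperature. Dilute tenfold and rest for 30 minutes. Put the peptides in a white plate and inject the gently stirred cells onto them, about 25,000 per well, reading each for 30 seconds. Screen at 1 and 10 µM, with buffer, ATP as a positive control, and cells lacking the receptor.

Half a milligram is plenty, giving about 330 µL of 1 mM stock for a 1.5 kDa peptide. Aliquot into low-binding tubes, and check that the candidates carry their native modifications, especially amidation. If nothing responds, check surface expression, then try Gqi5 and Gqs5 chimeras, HEK cells, or a day at 28 to 30°C. Fluo-4 is a reasonable substitute if aequorin is hard to obtain, but means flushing the injector between peptides.

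For the physiological argument, retest hits without Gα16, since forced coupling can shift potency. Calcium alone suggests Gq. In HEK cells, increased CRE luciferase suggests Gs, and suppression of the forskolin response suggests Gi. Using the appropriate readout, run curves from 1 pM to 10 µM in at least three experiments, with low receptor DNA because overexpression can exaggerate sensitivity.

Transient reporter assays can also greatly understate sensitivity even after DNA titration, probably because plasmid copy number varies between cells. If potency looks too weak for haemolymph levels, stably integrate the receptor and repeat the curve in the selected pool before ruling out a hormonal role. The shift may not occur with your receptor or with rapid calcium readouts.

Correct for net peptide content before comparing the threshold and EC50 with haemolymph concentrations. Overlap makes a hormonal role plausible, and a response in bee tissue at those concentrations would make it much more convincing.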